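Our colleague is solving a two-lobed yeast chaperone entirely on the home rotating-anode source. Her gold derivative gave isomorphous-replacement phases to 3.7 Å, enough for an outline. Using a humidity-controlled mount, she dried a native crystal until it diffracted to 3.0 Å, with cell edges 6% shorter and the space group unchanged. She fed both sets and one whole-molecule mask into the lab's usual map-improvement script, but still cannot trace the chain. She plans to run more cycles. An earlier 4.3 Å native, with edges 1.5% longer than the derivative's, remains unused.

More cycles are unlikely to help. The script averages density between crystals, which requires the same shape inside the mask and a nearly correct operator. Drying removed about a sixth of the cell volume and may have bent the chaperone. Refining one rigid operator cannot undo that, whatever the X-ray source or phasing technique.

She should repeat the averaging with the 4.3 Å native, provided its I/σ and Rpim are sound. Its cell is close enough that the molecule probably matches, yet different enough to add information. She should index it consistently, mask around tentative helices and refine from a near-identity operator. The aim is recognisable secondary structure, as side chains are unlikely.

The dried crystal comes next. She should cut each lobe's density out of the improved map and place the pieces separately in the 3.0 Å data by molecular replacement. If their combined phases make both lobes interpretable, she can build and check Rfree.

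Hinge motion is only the likely explanation. Comparing the lobes' relative positions in the two cells will test it.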